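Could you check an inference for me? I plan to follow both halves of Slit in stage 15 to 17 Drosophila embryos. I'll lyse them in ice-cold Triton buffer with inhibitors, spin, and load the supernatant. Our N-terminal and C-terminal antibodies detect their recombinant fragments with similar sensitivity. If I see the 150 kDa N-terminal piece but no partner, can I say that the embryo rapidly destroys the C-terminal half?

Most reviewers would ask whether the C-terminal antibody is simply weaker, but your recombinant standards answer that. I would ask about inferring a molecule's lifetime from its abundance in an extract. After an extracellular protein is split, each half has its own attachments, and one can resist a detergent that frees the other. Your C-terminal half might be sitting at the bottom of the tube, and you would be proposing rapid turnover for something stable.

You could say that Slit is cleaved, because the N-terminal piece shows that. The missing partner would establish neither destruction nor the amount of cleavage. Its behaviour varies among labs, without a known explanation. It can run clearly near 80 kDa with no collagenase, or hardly appear until digestion uncovers it near 40 kDa, so search both parts of your own blot.

Failing that, extract the pellet in hot SDS. Also break up about 75 embryos in 500 µL of M3 medium with roughly six loose Dounce strokes, spin at 4,000 × g for five minutes, and save the medium. Treat the washed cells, in 20 µL of PBS, with 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature, beside an untreated sample. Spin again and blot every fraction. A band that needs the enzyme would support matrix retention, though some degradation could still occur. Before relying on it, digest soluble full-length Slit too, to see whether the collagenase itself creates that band.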